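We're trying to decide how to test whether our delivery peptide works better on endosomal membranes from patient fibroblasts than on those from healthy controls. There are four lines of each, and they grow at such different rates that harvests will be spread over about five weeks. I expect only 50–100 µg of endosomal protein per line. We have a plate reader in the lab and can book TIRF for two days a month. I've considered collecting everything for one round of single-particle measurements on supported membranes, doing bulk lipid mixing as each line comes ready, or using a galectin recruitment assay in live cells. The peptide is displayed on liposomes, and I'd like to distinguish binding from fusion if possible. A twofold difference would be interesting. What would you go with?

I'd go with single-particle TIRF, in batches timed to your bookings. It separates binding from fusion and needs little material. Collecting everything for one round would mean freezing endosomes, which can give malformed bilayers that still dock particles but don't support fusion. Keep them at 4 °C and use them within two weeks. Bank the cells instead, and stagger their growth so each booking has two patient and two control lines, harvested at matched confluence and similar passage. Match prep ages too, since activity slowly falls.

Peptide liposomes may respond to storage differently from viral particles, so use the first booking to compare fresh and refrigerated membranes from your fastest control line. If you'd still like to bank endosomes, include a portion snap frozen in 250 mM sucrose, and judge it on smoothness and fusion. Check orientation too, since the peptide normally meets the luminal face. Then run each batch, blinded, on both days, with a fixed ratio of endosomal protein to carrier lipid. Include peptide-free liposomes and a carrier-only bilayer. Bind at neutral pH, drop to about 5.5 if the peptide is acid triggered, and report docking density and the fraction fusing separately, aiming for 300 or more particles per line. Compare patients with same-day controls.

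Your sample size is four per group, so twofold is detectable only if lines vary by less than roughly 25 to 30%. Split harvests into independent preps where you can.

Bulk lipid mixing is the fallback if bilayers won't form, but run patients and controls together to avoid confounding by date. It uses more material and blurs binding with fusion. Galectin recruitment is better as a follow-up in cells, since it reports endosomal damage, depends on uptake and can miss clean fusion.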